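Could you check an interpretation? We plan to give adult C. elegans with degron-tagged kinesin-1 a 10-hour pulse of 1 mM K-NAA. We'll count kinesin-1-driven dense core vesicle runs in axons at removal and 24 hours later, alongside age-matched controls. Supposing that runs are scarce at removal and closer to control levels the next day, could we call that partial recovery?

Yes. You are using the end of treatment as your low point, which can mislead when a function trails the loss of its protein and the protein is slow to return. That happens with adult swimming, which takes about 14 hours to decline and so can fail after a 10-hour pulse is over.

But that requires a readout that keeps going without the protein, and you are counting the motor's own work. Transport largely stops within about 4 hours, well inside your pulse, so removal is a fair baseline. Keep both imaging sessions, express each count relative to its age-matched control, and report the rise as partial recovery of transport.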